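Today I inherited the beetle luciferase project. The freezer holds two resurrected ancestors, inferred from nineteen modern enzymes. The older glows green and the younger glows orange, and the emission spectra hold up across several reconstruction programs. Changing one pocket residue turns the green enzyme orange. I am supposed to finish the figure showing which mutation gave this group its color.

I know this residue can change the color, but I have been assuming when it appeared. With so few beetles, several recent gains could masquerade as one old event in every program, and the spectra would look just as convincing.

I will gather all usable luciferases, especially from early offshoots within the group and close outgroups, then rebuild the tree and ancestors and count the residue's origins. If it stays firmly on this branch and turns the revised green ancestor orange, I will label it "likely cause." Meanwhile, the label reads "sufficient in this background; timing depends on sampling."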